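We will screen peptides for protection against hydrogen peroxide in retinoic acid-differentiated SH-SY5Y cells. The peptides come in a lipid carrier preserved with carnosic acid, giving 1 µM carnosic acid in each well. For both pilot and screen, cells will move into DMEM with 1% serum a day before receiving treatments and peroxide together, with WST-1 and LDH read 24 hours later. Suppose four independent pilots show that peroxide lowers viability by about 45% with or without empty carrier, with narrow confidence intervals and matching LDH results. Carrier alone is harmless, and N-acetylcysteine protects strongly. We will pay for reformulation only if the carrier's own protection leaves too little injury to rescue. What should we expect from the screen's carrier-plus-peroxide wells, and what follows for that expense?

Carnosic acid catches my attention because it is more than an inert preservative. Once oxidised, it can activate Nrf2 and induce antioxidant defences, and 1 µM is a plausible concentration for activity in neuronal cells. In principle, then, the carrier could remove some of the injury that the peptides are meant to rescue.

That protection requires time for transcription and protein synthesis, however, and here the carrier arrives together with the peroxide, which should do much of its initial damage sooner. Direct scavenging is unlikely to compensate, since a micromolar compound can consume little of a typical toxic peroxide dose. The lipid may also limit how much is free. These are possible explanations, but the pilots test the net effect directly, and four of them show about 45% injury with or without carrier.

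Could that agreement be misleading? A reducing compound might distort WST-1, but LDH reports membrane damage and gives the same answer. Carrier toxicity might conceal a benefit, but carrier alone is harmless. The insult might be impossible to prevent, yet it is only moderate and N-acetylcysteine protects strongly. The narrow confidence intervals also leave little room for a protective effect large enough to close the assay window.

I next ask whether the screen gives carnosic acid an opportunity that the pilots did not. Pretreatment would do so, and a different medium could change peroxide consumption or baseline defences. But both use the same day in DMEM with 1% serum, simultaneous addition and a 24-hour readout. Loading a peptide might alter an individual preparation, although that concerns the interpretation of a particular hit and would not remove injury from the empty-carrier controls.

I expect the screen's carrier-plus-peroxide wells to sit near 55% of untreated viability, with LDH release similar to peroxide alone. That leaves ample injury to rescue, so I would keep the carrier and not pay for reformulation. I would include peroxide wells with and without empty carrier on each plate, scoring the peptides against the former. I am very confident in this decision, because the pilots measured the condition on which the expense depends.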